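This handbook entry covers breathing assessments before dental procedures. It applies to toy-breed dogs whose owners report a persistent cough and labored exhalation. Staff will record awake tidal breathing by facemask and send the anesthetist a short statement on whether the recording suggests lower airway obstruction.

1. Plot flow and volume against time. Small dogs with severe bronchomalacia and expiratory effort exhale fast, then trail off, leaving the loop unscooped.
2. Divide the time from flow dropping below 25% of peak until end expiration by expiratory time, because the tail takes time but moves little air.
3. Express the area under the remaining-volume-versus-time curve as a percentage of tidal volume times expiratory time, to capture early emptying.
4. Using unvalidated starting cutoffs, flag fractions above 0.14 or areas of 31% or less. Send the anesthetist both values and recommend bronchoscopy for flagged dogs.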